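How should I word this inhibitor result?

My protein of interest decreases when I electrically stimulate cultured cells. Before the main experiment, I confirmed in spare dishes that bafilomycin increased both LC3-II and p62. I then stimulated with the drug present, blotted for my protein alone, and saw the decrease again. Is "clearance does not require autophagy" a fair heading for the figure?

Not yet. Your spare dishes show that the drug works without stimulation. With stimulation, the accumulated LC3-II can fall nearly to baseline, so you need evidence of inhibition under the conditions that produced your figure.

Repeat with the same cells, giving vehicle and bafilomycin each with and without stimulation. Don't remove the drug, and take every sample right when the stimulator stops, since later samples may have regained their markers. Rely on LC3-II normalized for loading, as p62 moves less.

Once you've seen the expected increase in the shams, work out drug minus vehicle for the stimulated pair and express it as a fraction of the same difference for the sham pair. A value close to one, with your protein still falling, supports the heading. If it is much lower than replicate noise can explain, write "the protein decreased, but inhibition during stimulation could not be verified."

That outcome wouldn't prove that degradation resumed, because fewer autophagosomes, inactivated drug or damage could look similar. The warning rests on one group's work, and your system may pass.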